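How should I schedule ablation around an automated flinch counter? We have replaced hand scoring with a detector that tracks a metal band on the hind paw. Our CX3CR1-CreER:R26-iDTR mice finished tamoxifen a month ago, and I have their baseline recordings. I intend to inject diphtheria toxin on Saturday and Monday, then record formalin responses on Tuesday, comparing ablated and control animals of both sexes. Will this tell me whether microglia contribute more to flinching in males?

Best answer: A flinch count reflects everything acting along the sensory pathway, including macrophages in the dorsal root ganglia (DRG), which can promote pain. Your month of waiting spares blood monocytes and paw skin macrophages, but DRG macrophages remain sensitive to the toxin and die along with microglia. Tuesday's counts would probably reflect both losses, however accurate the detector, and a sex difference could come from either.

Record on Thursday, three days after the last injection. DRG macrophages repopulate faster, so their numbers should be back by then while spinal microglia are still largely missing.

1. Compare your dosing with the schedule behind this timing: four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart, at least three weeks off, and two toxin doses of 50 µg/kg, 48 hours apart.
2. Run a pilot, because the evidence for the window is thin. Sample about six mice per point before toxin and on days 2, 3 and 4. Given your question, check both sexes.
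3. Count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin. Divide each density by its control, and take the earliest day with DRG and skin near one and spinal cord still low.
4. Inject formalin and record on that same day. Beforehand, check that rotarod performance and uninflamed mechanical and thermal thresholds match toxin-treated controls.
5. Stain cord, DRG and skin from the mice you recorded. Do this even if the traces show a smaller second phase and an intact first, since depleting macrophages with clodronate can give that shape too.

When you write it up, allow that the returning macrophages may not work normally. Brain microglia are also lost, so the effect cannot be placed specifically in the cord.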